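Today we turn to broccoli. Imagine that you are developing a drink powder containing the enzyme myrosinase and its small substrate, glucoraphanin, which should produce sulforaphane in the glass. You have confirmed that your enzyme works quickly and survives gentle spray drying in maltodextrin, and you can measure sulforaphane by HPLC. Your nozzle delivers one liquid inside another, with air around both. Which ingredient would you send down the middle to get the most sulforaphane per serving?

Droplets solidify from the outside in, so an enzyme at the center has the longest time to work. Tuck myrosinase there for safety, and glucoraphanin may diffuse in and be consumed before anyone makes a drink. Start instead with glucoraphanin inside and myrosinase outside, where drying should stop it sooner. For garlic's alliinase and alliin, choosing wrongly costs something over a fifth of the product, probably for this reason. Broccoli is an extrapolation, so prepare both versions, rehydrate them identically, and let the sulforaphane assay decide.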